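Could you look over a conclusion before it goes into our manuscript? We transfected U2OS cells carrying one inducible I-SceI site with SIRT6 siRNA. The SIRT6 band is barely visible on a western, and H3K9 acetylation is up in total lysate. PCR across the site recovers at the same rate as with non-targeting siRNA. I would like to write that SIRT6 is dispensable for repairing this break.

Both of your knockdown checks average over the whole cell. One break may need so little SIRT6 that the remainder supplies it, perhaps late.

Run ChIP beside the cut for SIRT6 and H3K9ac before induction, at its end, and throughout repair. Subtract IgG from percent input, and normalize acetylation to H3. Wherever control SIRT6 clearly exceeds background, divide knockdown occupancy by control occupancy.

Your claim needs occupancy near background and acetylation elevated throughout. Until then, write that repair was unchanged at the depletion achieved and the requirement remains unresolved.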